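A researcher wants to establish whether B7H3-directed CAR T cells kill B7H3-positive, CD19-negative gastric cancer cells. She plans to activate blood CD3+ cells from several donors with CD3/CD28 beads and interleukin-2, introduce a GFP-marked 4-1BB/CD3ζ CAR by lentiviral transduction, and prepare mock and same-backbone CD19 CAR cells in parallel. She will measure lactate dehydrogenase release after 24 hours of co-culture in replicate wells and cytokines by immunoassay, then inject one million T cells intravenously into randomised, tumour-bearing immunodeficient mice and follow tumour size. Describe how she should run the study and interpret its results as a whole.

The study needs to separate killing through B7H3 recognition from the background activity of activated donor T cells. Transduction and CAR expression could alter growth, CD4/CD8 balance or memory state, which might matter if mock cells were the only comparator. However, the CD19 CAR cells come from the same donors, undergo the same activation and transduction, and carry the same signalling domains, while having no antigen on these targets. General effects of transduction are therefore shared and are an unlikely explanation for a clear advantage of the B7H3 CAR. That is the main comparison, with mock cells showing the baseline.

She should confirm the targets' antigen status, measure the GFP-positive fraction by flow cytometry, and match CAR-positive and total T cell numbers between the CAR groups. Co-cultures should cover several effector-to-target ratios. Wells containing targets alone, fully lysed targets and T cells alone allow her to calculate specific lysis from lactate dehydrogenase release. She should measure interferon-γ and interleukin-2 in matching supernatants, and treat donors as the biological replicates.

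Mice with established tumours should be randomised to the three cell products at the same dose. Tumours should be measured blind, and growth curves compared with the mouse as the unit of analysis.

Dose-dependent lysis shows killing, cytokine release supports antigen-driven activation, and slower tumour growth shows that the activity carries over to an animal. Killing in culture without tumour control would suggest limited dose, trafficking or persistence, while equal killing by both CARs would indicate nonspecific activity.

If the B7H3 CAR cells consistently produce more lysis, more cytokine and better tumour control than both CD19 CAR and mock cells, she can conclude that they kill these gastric cancer cells through the B7H3-directed receptor and have antitumour activity in this mouse model.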